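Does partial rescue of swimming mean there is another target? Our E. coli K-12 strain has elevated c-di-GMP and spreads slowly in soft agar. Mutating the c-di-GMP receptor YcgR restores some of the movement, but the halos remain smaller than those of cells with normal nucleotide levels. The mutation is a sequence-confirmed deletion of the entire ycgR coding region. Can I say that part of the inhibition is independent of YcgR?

Yes, that is the right reading, provided the difference holds across independent cultures.

A partial effect is misleading when a binding-site mutant might still recognize its nucleotide. The traditional ppGpp Site 1 allele of RNA polymerase is an example. It mostly removes phosphate contacts, leaves the guanine pocket and understates the site's role in DNA damage survival. With a mutant like that, you would remove base contacts and measure binding before proposing another target.

You have deleted the whole coding region, so there is no YcgR pocket left to bind anything. Redesigning the allele or running a binding assay would add nothing.

Go ahead with the usual comparison. Inoculate strains with and without ycgR, each at normal and elevated c-di-GMP, into the same batch of agar. Measure halos at a fixed time and check that growth rates are similar. For each ycgR genotype, divide the diameter at elevated c-di-GMP by that at normal levels. A ratio reliably below one in the deletion background supports YcgR-independent inhibition, although it does not identify the route.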